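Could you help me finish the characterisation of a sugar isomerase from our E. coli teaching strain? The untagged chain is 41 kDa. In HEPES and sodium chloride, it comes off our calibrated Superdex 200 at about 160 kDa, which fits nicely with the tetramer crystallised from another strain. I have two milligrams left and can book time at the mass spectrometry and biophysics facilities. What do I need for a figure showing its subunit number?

Build the figure around directly measured masses. Your column responds to shape and dilutes the protein, so even a 246 kDa hexamer could produce that reassuring peak.

First, translate your actual insert and align it with the crystallised sequence. Look hardest at cysteines, because gaining or losing one can switch the assembly.

Second, run neighbouring samples with and without reductant on SDS-PAGE, leaving a blank lane between them. An 82 kDa band that disappears on reduction indicates disulfide-linked pairs. If you find it, do the following measurements both with and without DTT.

Third, exchange some protein into ammonium acetate and record native spectra at 0.2, 2 and 20 µM. Treat abundances as relative. Compare the lowest concentration with mass photometry near 100 nM in HEPES, where your monomer will be borderline detectable.

Fourth, measure immediately after dilution and again an hour later. Changing proportions point to equilibrium, whereas an unchanging mixture suggests trapped species.

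Label every panel with strain variant, concentration, buffer and redox state. If these masses contradict the database, favour your measurements.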